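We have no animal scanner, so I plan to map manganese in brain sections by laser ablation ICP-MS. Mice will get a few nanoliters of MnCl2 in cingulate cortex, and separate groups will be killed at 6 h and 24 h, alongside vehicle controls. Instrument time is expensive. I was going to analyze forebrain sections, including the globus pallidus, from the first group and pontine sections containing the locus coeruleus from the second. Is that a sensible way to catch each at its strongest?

That allocation risks sampling both regions at their weaker time. Measure both at both times, and if you can afford only one each, swap them.

The detector does not change the transport. Arrival time is roughly path length divided by 5 mm/h, which puts manganese in the pons within about two hours. Meanwhile, the cortical deposit is largely spent within a day. A direct target such as the locus coeruleus should thus be better loaded at 6 h than at 24 h. The much nearer pallidum should keep gaining, possibly because the striatum takes up a large load and passes it on.

For each region and time, subtract the mean concentration in vehicle controls to remove endogenous manganese. Then compare the excess between times, using one value per mouse and region and treating the groups as independent.

Include the injection site to confirm depletion, and examine tissue bordering the fourth ventricle for spillover. These expectations come from limited MRI evidence, so check them on a few brains first. Two collection times will give you a direction but cannot locate the peak.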